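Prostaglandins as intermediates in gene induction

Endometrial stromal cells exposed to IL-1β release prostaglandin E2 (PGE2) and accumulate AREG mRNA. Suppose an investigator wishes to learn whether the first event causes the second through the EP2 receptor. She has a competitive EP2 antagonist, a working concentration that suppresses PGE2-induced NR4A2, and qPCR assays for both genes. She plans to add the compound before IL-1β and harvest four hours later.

An antagonist concentration is adequate only in relation to a particular response. If AREG is nearly maximal at one hundredth of the available PGE2, removing nine tenths of that activity leaves it fully induced, although a less sensitive gene may fall steeply. Even an essential mediator would then appear irrelevant.

The investigator should first obtain four-hour PGE2 curves for both genes, extending down to AREG's baseline. Antagonist at concentration B, with dissociation constant K, makes ligand concentration L behave like L/(1 + B/K). This value must approach the bottom of the AREG curve.

She then titrates the antagonist against PGE2 sufficient to maximize AREG and cover endogenous exposure, selecting a nontoxic dose that nearly abolishes AREG induction. The final experiment includes vehicle, IL-1β and PGE2, each with and without antagonist. Knocking down PGE synthase, with PGE2 measured in cells and medium, provides a cross-check, although partial depletion may leave AREG saturated.

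An unchanged IL-1β response supports EP2 independence only when PGE2-driven AREG is demonstrably blocked. Otherwise, the question remains open.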